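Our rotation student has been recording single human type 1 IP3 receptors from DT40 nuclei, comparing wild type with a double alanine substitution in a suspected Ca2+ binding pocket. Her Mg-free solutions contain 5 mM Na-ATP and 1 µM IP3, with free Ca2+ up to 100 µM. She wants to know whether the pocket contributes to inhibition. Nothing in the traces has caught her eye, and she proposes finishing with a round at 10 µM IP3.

Keeping ATP high for lively channels and then trying more IP3 is customary, but both rounds share a blind spot. Saturating free ATP can make an inhibition mutant close normally at either IP3 concentration. Agreement between the rounds would therefore not clear the pocket.

Her next round should change ATP to 100 µM, close to the receptor's EC50 of roughly 150 µM, while leaving IP3 at 1 µM and omitting Mg2+. She will lose little signal. She must remake the solutions with an appropriate chelator and measure free Ca2+, since removing ATP also removes buffering.

Have her map wild type at 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+, going further if needed. Inhibition sets in at higher Ca2+ when ATP is low, so most patches of both genotypes belong well above 10 µM. A mutant that rises normally but falls less has selectively impaired inhibition.

The 5 mM series then tests ATP dependence, and 10 µM IP3 serves to confirm any difference. Only one site is known to behave this way, so she needs both ATP levels to judge hers.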